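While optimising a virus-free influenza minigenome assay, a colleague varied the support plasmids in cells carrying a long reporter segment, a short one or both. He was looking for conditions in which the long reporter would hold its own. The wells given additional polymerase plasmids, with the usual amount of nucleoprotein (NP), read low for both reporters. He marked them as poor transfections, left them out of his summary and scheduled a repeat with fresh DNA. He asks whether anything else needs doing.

Those wells should go back into the analysis unless there is separate evidence that they failed. Increasing polymerase without NP can itself reduce expression, especially of the longer reporter, so fresh DNA may give the same answer.

He should judge technical success from parallel baseline wells, agreement between replicates and, ideally, a control expressed independently of the viral polymerase. The short segment cannot be that control, because it competes and responds to the treatment.

A more useful next plate would compare baseline, extra NP, extra polymerase and a proportional increase in both, at constant total DNA. Each condition needs the reporters alone and together. He should express every raw signal relative to its baseline, then calculate balance as (long together / short together) / (long alone / short alone). That value may improve even in dim wells, and it is unreliable near background. Rescue means more raw long-reporter signal in the mixed wells.

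Raising polymerase and NP together is the best starting point. The pattern rests on limited evidence, however, so he should confirm it at his own doses.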